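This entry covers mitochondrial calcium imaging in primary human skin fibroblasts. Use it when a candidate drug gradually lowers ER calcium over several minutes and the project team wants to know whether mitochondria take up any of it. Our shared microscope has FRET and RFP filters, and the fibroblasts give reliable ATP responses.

Most people first choose ratiometric 4mtD3cpv, but it can report ATP and still miss a slow leak.

1. Express mito-R-GECO1, because it better resolves rises just above rest.
2. Titrate against ER release, because potency can mislead. ER-resident TRPV1, for example, may require 10 µM resiniferatoxin.
3. Image from baseline through the first minutes of treatment, because a rise can become a decline within 30 minutes.
4. Compare ΔF/F₀ with vehicle to account for drift.
5. Monitor matrix pH, because alkalinization mimics uptake and this approach needs validating in fibroblasts.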